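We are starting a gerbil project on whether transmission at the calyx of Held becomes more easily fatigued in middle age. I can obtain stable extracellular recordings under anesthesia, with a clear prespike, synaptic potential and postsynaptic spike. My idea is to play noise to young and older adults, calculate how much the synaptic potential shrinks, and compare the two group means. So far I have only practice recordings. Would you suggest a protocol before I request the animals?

The shrinkage you record is the difference between two active states, because the calyx also fires in silence. If each spike depletes a fraction f of the available resources, which recover with time constant τ, then:

strength during sound / strength before sound ≈ (1 + fτ × spontaneous rate) / (1 + fτ × evoked rate).

Fast background firing brings this ratio toward one. That is probably why 129S2 × C57BL/6J mice, with about double the spontaneous rate of C57BL/6J, show hardly any sound-evoked depression, and why young C57BL/6J adults suit mouse work. Support for this is limited even in mice, so gerbils need their own check.

1. Pilot both ages under your intended anesthetic, measuring spontaneous rate and depression in each cell. Commit to the project only if both ages supply quiet cells that depress measurably.
2. Size the groups by the yield of those cells. Start with a cutoff of 20 Hz, adjust it from the pilot, and then fix it. Even in suitable mice, half or more of cells miss that cutoff.
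3. Test auditory brainstem responses, since poorer hearing could reduce the drive to older synapses.
4. Use 4 s sweeps containing a 400 ms broadband burst at 80 dB SPL and a second burst 40–1280 ms later to follow recovery. Confirm that firing is sustained.
5. Measure each EPSP's steepest rising slope, as its peak runs into the spike. Express the mean for the last 50 ms of the first burst relative to the pre-sound mean.
6. Graph that value against spontaneous rate, and compare ages within the quiet and active classes. A single group mean would dilute the informative cells.
7. Compare spontaneous and evoked rates between ages. If either differs, altered depression may reflect firing alone, and you cannot yet attribute it to an aging terminal.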